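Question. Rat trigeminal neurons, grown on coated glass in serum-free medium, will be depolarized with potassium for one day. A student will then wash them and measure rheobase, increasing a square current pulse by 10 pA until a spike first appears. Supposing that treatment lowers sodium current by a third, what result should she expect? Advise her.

Model answer. Her endpoint may require only part of the available activity, and such endpoints hide partial losses. Medium from tumour cells can fully activate vessel cells after one secreted signal is silenced, probably because the leftovers still saturate them.

Likewise, the leftover sodium current may support one spike when depolarization is too quick for inactivation. Rheobase could barely shift, falsely suggesting normal excitability. This occurs in mouse dorsal root ganglion neurons, and is worth suspecting here.

Slow ramps reveal the loss in those cells, probably because they give channels time to inactivate. She should therefore apply both steps and 1 s ramps to every neuron, count failures to fire on ramps as data, and continue steps to four times rheobase. A hidden deficit should appear as higher ramp rheobase, fewer ramp responders or less repetitive firing.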